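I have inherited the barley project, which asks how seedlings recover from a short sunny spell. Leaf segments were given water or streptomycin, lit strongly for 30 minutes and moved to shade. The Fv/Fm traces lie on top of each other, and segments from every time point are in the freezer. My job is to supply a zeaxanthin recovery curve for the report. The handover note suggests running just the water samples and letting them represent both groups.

I need both sets extracted. Streptomycin can delay zeaxanthin removal without changing Fv/Fm, so those traces cannot justify the shortcut. Nor can I rely on the epoxidase being nuclear-encoded, because the delay seems indirect, perhaps a response to stalled photosystem II repair.

I'll quantify zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V) by HPLC, then follow 100 × (Z + 0.5A)/(V + A + Z) across four hours of shade. Equal peaks with a slower fall under streptomycin would indicate reduced epoxidation. I don't know that barley responds this way, so I want enough replicates to detect roughly ten percentage points.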